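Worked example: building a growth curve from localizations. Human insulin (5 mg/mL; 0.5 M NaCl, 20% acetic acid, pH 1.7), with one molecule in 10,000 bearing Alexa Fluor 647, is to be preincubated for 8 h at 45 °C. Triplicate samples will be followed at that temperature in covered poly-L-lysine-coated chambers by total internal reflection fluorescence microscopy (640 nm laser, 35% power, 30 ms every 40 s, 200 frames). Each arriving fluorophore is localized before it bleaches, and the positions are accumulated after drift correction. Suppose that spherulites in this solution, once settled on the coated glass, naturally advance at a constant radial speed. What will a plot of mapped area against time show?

If this curve misled you despite agreeing triplicates and good drift correction, I would look first at the conversion of dots into area. Sparse labeling could make the map grow by filling gaps rather than by following the edge. However, even one label in 10,000 gives roughly hundreds of fluorophores per square micrometer in a dense protein layer 100 nm thick. That should trace a micrometer-scale outline well, provided you exclude isolated dots stuck to the coating.

The map also records only material arriving near the glass during imaging. A spherulite formed during preincubation may therefore have an unmapped core, and you see its footprint rather than its volume. This affects the starting area, but a section through a steadily expanding sphere still grows quadratically.

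Illumination could perturb all three samples equally, but the total exposure is only 6 seconds across about 133 minutes, at a wavelength insulin does not absorb. Appreciable heating or photochemical alteration of growth is unlikely, and bleaching does not erase positions already recorded.

You should therefore see an upward-curving parabola. For a round footprint with initial radius r₀ and radial speed v, the enclosed area is π(r₀ + vt)². If you count only the newly mapped ring, it is 2πr₀vt + πv²t², which can look nearly straight when the advance is small relative to r₀. Plot the square root of the enclosed area divided by π, including the core, to obtain a line of slope v, until the spherulite meets a neighbor or the edge of the field.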